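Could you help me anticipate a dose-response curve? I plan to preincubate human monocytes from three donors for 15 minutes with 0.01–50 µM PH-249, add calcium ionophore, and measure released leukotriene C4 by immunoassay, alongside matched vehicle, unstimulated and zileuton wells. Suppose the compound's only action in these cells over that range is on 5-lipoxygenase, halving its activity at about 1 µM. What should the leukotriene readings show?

Calcium ionophore activates both arachidonate release and 5-lipoxygenase, whose product, leukotriene A4, is joined to glutathione to give leukotriene C4. With the downstream steps untouched, release should broadly follow the remaining enzyme activity.

Cell damage could also lower release, but toxicity from PH-249 is excluded by the supposition that it acts only on the enzyme. The solvent and ionophore can stress membranes, and DMSO can itself alter leukotriene output, but vehicle wells receive both. To create a false dose response, these exposures would have to rise with dose, which a constant solvent concentration of around 0.1% prevents.

The medium and plastic could also bind compound, while serum albumin binds ionophore and arachidonate too. Halving the free inhibitor would roughly double the apparent IC50. That is plausible in serum-rich medium, but nothing here suggests large losses, and it would shift the curve without changing its direction. Fifteen minutes is ordinarily enough for a permeable inhibitor to equilibrate.

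The readings should therefore fall sigmoidally against log concentration, with a midpoint near 1 µM. Assuming a Hill slope of one and subtracting unstimulated background, rough values are 99% of stimulated vehicle at 0.01 µM, 90% at 0.1 µM, 50% at 1 µM, 10% at 10 µM and 2% at 50 µM. The highest doses should approach the unstimulated wells and those with fully inhibitory zileuton. Absolute output may differ considerably between donors, but their normalised curves should be similar.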